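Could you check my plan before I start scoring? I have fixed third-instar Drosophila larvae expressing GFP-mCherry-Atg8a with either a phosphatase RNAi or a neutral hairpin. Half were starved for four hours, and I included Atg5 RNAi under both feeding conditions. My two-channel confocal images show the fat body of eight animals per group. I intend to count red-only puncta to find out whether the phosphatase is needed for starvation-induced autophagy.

Count the red-only puncta as you planned. Acid quenches GFP while mCherry keeps fluorescing, so these structures mark reporter delivered to autolysosomes.

Hide the genotype labels, apply one threshold and size rule throughout, and record red-only and double-positive puncta per unit cell area. Average within each larva, then compare the starvation response between genotypes with larvae as replicates. Starvation should increase red-only puncta in the neutral control, and Atg5 RNAi should suppress that increase. Similar suppression by your hairpin would suggest that the phosphatase is needed.

This scoring can mislead in garland nephrocytes, which seem to consume the reporter too quickly to show large autophagosomes or dependable mCherry. There, you would measure whole-cell GFP against controls and read a decrease as more autophagy. Labs have had mixed results with that readout, so check it with Tor and Atg5 RNAi if you ever move to those cells.

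Your images are of fat body, where autophagy produces large, countable vesicles. You have no reason to change your analysis.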